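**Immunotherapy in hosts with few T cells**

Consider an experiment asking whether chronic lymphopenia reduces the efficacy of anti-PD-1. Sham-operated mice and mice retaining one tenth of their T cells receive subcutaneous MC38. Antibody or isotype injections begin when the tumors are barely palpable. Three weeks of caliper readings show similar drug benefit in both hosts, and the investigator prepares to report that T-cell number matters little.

The barely palpable starting size is the telling detail: few T cells can suffice against such tumors, concealing a deficit. Pilot antibody alone in both hosts across sizes, including 100–200 mm³, where responsiveness varies between laboratories. If advanced tumors resist even in shams, give all arms 12 Gy locally and cisplatin (4 mg/kg intraperitoneally) at 100–150 mm³. Follow with anti-PD-1 or isotype (10 mg/kg) two, five and eight days later. Shams can then benefit while severely lymphopenic mice do not. Because evidence is limited, verify this separation locally.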